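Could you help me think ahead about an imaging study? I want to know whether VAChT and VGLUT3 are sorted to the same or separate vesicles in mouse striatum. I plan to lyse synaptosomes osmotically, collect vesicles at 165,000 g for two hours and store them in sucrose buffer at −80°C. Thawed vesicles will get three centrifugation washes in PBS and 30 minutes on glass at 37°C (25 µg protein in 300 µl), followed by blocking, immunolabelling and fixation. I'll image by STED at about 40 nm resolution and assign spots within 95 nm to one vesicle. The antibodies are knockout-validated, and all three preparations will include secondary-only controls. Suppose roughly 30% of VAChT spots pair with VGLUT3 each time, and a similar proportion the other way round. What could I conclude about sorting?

Your 95 nm cutoff is about twice the diameter of a synaptic vesicle. That sensibly allows for antibodies on opposite faces of one vesicle, but two touching vesicles would also qualify, and repeated pelleting can leave some stuck together.

Could clumping change your conclusion? It would add pairs, making the transporters look more mixed than they are. Your main finding would be that about 70% of each transporter's spots have no partner, even with a generous cutoff, and clumping cannot create that majority. Removing any false pairs would only strengthen the case for separation. Large aggregates should also be recognisable at 40 nm resolution and can be excluded, leaving small clusters to affect the size of the shared fraction.

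With validated antibodies and the same result in three preparations, I would conclude that detectable VAChT and VGLUT3 lie mostly on separate vesicles, with a minority close enough to share one. Report the 30% as apparent colocalisation, since touching vesicles raise it and incomplete labelling lowers it. Give the chance pairing rate beside it, obtained by shifting one channel, which accounts for random crowding although not for adhering vesicles.

That pattern supports largely separate vesicle populations in the striatum and is consistent with differential sorting. Because lysis pools vesicles from many terminals, it describes the tissue as a whole, and the separation could occur within terminals or between them.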